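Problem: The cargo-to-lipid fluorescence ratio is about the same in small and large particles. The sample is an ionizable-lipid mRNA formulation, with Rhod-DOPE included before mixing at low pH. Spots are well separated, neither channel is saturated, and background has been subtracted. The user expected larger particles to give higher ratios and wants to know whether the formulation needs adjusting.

Premixed Rhod-DOPE tends to scale with particle volume, just as the cargo does, so size largely cancels from their ratio. The ratio would rise in proportion to radius only if the dye stayed at the surface. Its negative charge probably pulls it inside with the protonated lipid during assembly. A flat ratio alone is therefore no reason to reformulate.

To confirm the diagnosis, obtain radii without using fluorescence. Record scattering from tethered particles in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard poor fits and sizes where scattering no longer rises. Under evanescent illumination, correct both scattering and fluorescence, dividing the latter by the particle average of exp(−z/d), where z is height and d is the intensity decay length.

Next, regress log intensity on log radius for cargo-containing particles. Slopes near 3 in both channels explain the symptom. If you need area, switch to a labelled PEG-lipid and look for a slope near 2. Always run this check for ionizable lipids other than MC3, which the evidence does not cover.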